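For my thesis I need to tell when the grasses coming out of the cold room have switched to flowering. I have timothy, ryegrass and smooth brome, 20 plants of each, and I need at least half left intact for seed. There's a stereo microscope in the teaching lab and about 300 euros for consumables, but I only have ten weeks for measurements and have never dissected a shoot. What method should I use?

Dissect shoot tips under the stereo microscope, and record heading on the intact plants. Dissection shows the switch weeks before heads appear and takes a few afternoons to learn.

1. Buy fine forceps, mounted needles, scalpel blades and a phone adapter, which should total under 150 euros.
2. Practise now on lawn or verge grasses, with published photographs of apex stages beside you.
3. Reserve ten plants per species for seed. From the other ten, take single large tillers, so that the plants survive repeated sampling.
4. Sample five tillers per species on leaving the cold, then weekly, alternating between plants. Give them at least 16 hours of light at about 18 °C, since all three need long days. Sample twice weekly once apices lengthen.
5. Cut at the crown, peel away the outer leaves, and remove the last ones with a needle at 20 to 40 times magnification, keeping the tip wet. It sits near the base, or just above the highest node once stems elongate.
6. Photograph each apex and score double ridges or anything later as reproductive. Elongation alone is not proof. Report the date when half the tillers have switched.

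On busy days, store shoot bases in 70% ethanol for later. If dissection proves too fiddly, split shoots lengthwise and look for the young head, which gives a later but usable date.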